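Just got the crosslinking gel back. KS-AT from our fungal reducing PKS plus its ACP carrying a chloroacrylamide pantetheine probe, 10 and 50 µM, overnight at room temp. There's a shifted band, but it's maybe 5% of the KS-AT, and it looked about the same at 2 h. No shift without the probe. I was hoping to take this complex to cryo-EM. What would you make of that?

The crosslink looks real, but 5% is too low for cryo-EM without enrichment. The early plateau suggests that something runs out or dies.

1. The ACP may be poorly loaded, or its warhead quenched by thiols. Check its intact mass, reload from apo protein, and remove DTT or mercaptoethanol.
2. The KS cysteine may be oxidized or acylated. Use fresh KS-AT, reduced and desalted, at pH 7.5 to 8.
3. Much of the KS-AT may be misfolded or monomeric, so take the SEC dimer peak.

At 2 h, spike separate aliquots with fresh loaded ACP or fresh KS-AT and see which adds crosslink. Include a KS cysteine-to-alanine control for specificity.

If yield stays low, try an alpha-bromoamide probe, or scale up and purify through an ACP-only tag, then SEC. Also try your loaded ACP with the full-length synthase, which may crosslink better because its other domains can stabilize the KS dimer.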